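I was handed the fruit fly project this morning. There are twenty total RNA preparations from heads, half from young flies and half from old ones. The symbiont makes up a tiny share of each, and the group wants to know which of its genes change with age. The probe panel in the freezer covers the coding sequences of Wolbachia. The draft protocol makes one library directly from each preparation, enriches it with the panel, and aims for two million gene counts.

Do I need poly(A) selection first? That matters for eukaryotic targets, where capture from total RNA can leave heavy multimapping rRNA and only 20-30% coding reads, against roughly half after selection. But my only target is a bacterium, and selection would discard most of its messages. The protocol stands.

I'll start with 90% coding and order 2 million / (target-mapped fraction × 0.9) reads, with a margin for duplicates. Capture results are uneven across labs, so I'll confirm the fractions on the lowest-titer preparation, leaving multimappers in.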